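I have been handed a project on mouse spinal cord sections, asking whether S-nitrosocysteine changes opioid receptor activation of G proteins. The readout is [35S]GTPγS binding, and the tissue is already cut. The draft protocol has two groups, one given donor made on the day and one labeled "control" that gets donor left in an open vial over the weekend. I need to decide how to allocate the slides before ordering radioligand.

That weekend vial has not earned its label. In brain sections, decomposed S-nitrosocysteine can erase nearly all receptor stimulation, which could make an ineffective fresh donor look like an enhancer. I do not know whether spinal cord behaves likewise, so I will reserve slides to compare the vial with untreated and pH-matched vehicle groups. Each needs basal binding plus opioid, muscarinic and adenosine A1 stimulation. The vial counts as a control only if it leaves these unchanged. For specificity, I will try reversing any fresh effect with 1 mM dithiothreitol during labeling and reproducing it with fresh S-nitrosoglutathione.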